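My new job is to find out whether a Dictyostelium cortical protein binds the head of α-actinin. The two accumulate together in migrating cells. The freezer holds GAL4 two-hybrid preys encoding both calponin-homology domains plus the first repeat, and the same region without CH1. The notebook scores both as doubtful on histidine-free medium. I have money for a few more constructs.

These scores arise when bait and prey meet in the yeast nucleus and switch on HIS3. Growth therefore requires an accessible site, and a prey that covers its own site can look just like one that has none.

Both stored preys contain all of CH2. In the related β-spectrins, that domain's opening helix can hold binding down after CH1 has been deleted. Further cuts between domains would never separate such a helix from the remainder of CH2.

So my first purchase is a prey beginning just past that helix, placed using a structural alignment and ending where the existing preys end. The stored CH1 deletion supplies its matched control. I will confirm expression and compare them over 0–200 mM 3-aminotriazole, with steps at 1, 2, 5 and 10 mM to separate weak signals.

The evidence for this helix comes from β-spectrins, so in α-actinin the cut is only a hedge, and the intact domains stay in my panel. Any gain must also pass tests with bait point mutants and an equivalently shortened relative, since opened folds can be sticky.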